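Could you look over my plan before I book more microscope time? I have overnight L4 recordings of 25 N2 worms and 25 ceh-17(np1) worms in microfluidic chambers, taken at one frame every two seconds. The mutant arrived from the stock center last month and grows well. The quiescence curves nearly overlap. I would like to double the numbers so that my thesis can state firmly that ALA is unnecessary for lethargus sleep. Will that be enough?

Your mutant came straight from the stock center, and that strain carries fln-2(ot611) as well as np1. Its quiescence looks roughly normal, but a deficit emerges on outcrossing. Doubling your sample would only make a misleading estimate more precise, so spend the time this way.

1. Sequence the ot611 site in both strains and in your mating males.
2. Backcross to confirmed wild type, and recover np1 homozygotes free of ot611.
3. Run that line alongside N2 and the original stock. Expect briefer sleep bouts and longer spells of movement, with lethargus length unchanged.
4. While the crosses grow, use your existing movies to model sleep bout duration from preceding motion duration, genotype and their interaction, with worm as a random effect. N2 compensates for long activity with longer sleep. That response is impaired in ceh-17 mutants before and after outcrossing.

Call any masking a background effect, since the crosses remove other variants along with ot611. A thesis claim about ALA also needs cell-specific manipulation, because SIA neurons express ceh-17 too.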